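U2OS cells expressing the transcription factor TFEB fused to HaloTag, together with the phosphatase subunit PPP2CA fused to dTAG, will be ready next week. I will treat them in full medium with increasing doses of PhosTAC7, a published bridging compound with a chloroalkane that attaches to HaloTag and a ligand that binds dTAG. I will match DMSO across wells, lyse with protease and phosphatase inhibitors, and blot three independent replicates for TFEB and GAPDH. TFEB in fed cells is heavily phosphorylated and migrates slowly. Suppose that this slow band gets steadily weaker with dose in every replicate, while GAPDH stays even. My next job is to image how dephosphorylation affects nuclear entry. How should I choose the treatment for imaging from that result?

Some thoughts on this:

Removing phosphates from TFEB should move it down the gel, so whatever leaves the slow band ought to reappear in a faster one. A fading slow band gives us only half of that evidence. Matched DMSO, even GAPDH and three replicates make solvent effects and uneven loading unlikely, while the inhibitors should limit changes after lysis. None of those tells us whether the amount of TFEB stayed constant.

The protein could instead be disappearing inside the cells. PhosTAC7 attaches covalently to HaloTag and leaves a bulky, partly hydrophobic group on its surface, which can promote degradation of a Halo fusion. Dephosphorylation itself may also alter TFEB turnover. Protease inhibitors added at lysis cannot undo either loss, and abundant, stable GAPDH would look unchanged. Choosing the weakest slow band could then mean choosing the greatest depletion. If cytoplasmic TFEB were lost preferentially, the nuclear-to-cytoplasmic ratio would even rise without any extra import.

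TFEB could also be lost during extraction. Once dephosphorylated, it enters the nucleus and binds DNA, so a mild lysis followed by a spin could leave it in the discarded pellet while GAPDH stays soluble. In that case the compound would be working, yet the blot would resemble degradation. These explanations favour opposite dose choices, and the slow band cannot separate them. We can be sure of that ambiguity, although real dephosphorylation remains quite plausible.

We should therefore not select the treatment from this result alone. We should repeat the dose series at the intended imaging time, lysing whole cells directly in hot SDS, and measure both total fusion protein and the fraction migrating fast. Alongside it, we should run a phosphatase-treated vehicle lysate, prepared without phosphatase inhibitors, to mark the dephosphorylated position. For imaging, we then take the lowest dose that clearly shifts TFEB towards that position while preserving its total amount. If the slow band only fades, no dose yet qualifies as a dephosphorylation treatment.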